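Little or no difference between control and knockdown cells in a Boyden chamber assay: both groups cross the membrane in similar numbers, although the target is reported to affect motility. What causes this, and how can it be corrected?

The likeliest causes are too little protein depletion during the assay and an endpoint late enough for slower cells to catch up. A western blot and a short time course will usually separate them.

Blot cells left over from seeding the inserts, aiming for at least 70 to 80% depletion, since mRNA can fall well before protein does. If knockdown is weak, optimise delivery, try two independent siRNAs and compare 48, 72 and 96 hours after transfection.

For the time course, fix inserts at about 4, 8, 16 and 24 hours, using 20,000 and 50,000 viable cells per 6.5 mm insert. Choose conditions where control counts are still rising and individual cells are easy to count. Plate the same suspensions in ordinary wells to catch unequal seeding or growth.

Next, consider the stimulus, because 10% serum can override a defect in one pathway. Starve cells overnight in 0 to 0.5% serum, then try 1 to 5% serum or a relevant growth factor below. Include inserts without attractant. If their counts are similarly high, you are mostly measuring random movement or passive passage, so check the pore size: 8 µm suits most adherent lines and 3 to 5 µm suits leukocytes. Swab the upper surface thoroughly, as leftover cells also blur differences.

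If knockdown is strong and the assay responds to an inhibitor such as cytochalasin D at about 1 µM, you may be testing the wrong kind of movement. Matrix adhesion proteins may need a collagen or fibronectin coating, proteases a Matrigel barrier, and junctional proteins an intact cell layer, since freshly dissociated controls lack junctions and can migrate as freely as knockdowns. For a junctional target, try a scratch assay, or seed densely and starve on the insert for about 12 hours before adding attractant. Stain controls to confirm junctions, as not every line forms them this way.

Live tracking is the best fallback because it separates speed from directionality. If that is also flat, test a knockout or deplete a likely compensating paralogue before concluding that the target is dispensable in your line.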